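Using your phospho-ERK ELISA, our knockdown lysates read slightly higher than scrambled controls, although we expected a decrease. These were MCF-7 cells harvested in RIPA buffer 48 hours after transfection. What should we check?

Check first that the signal is normalized to total ERK from the same lysates, since a small increase can easily come from unequal input. If the difference is within the variation between independent transfections, treat it as no change. Then work through these possibilities:

- Knockdown may be incomplete. Confirm loss of the target protein by western blot, and try 72 hours if it is stable.

- Basal phospho-ERK is often low in MCF-7, leaving little room for a decrease. Serum-starve overnight, then stimulate for 5 to 10 minutes with a ligand relevant to your target, such as 10 to 50 ng/mL EGF.

- Feedback may have restored signaling by 48 hours. Add a 24-hour harvest, and use a second siRNA to check for off-target effects.

- The SDS and deoxycholate in RIPA can interfere with antibody binding. Check that a twofold dilution series reads proportionally, and otherwise switch to the lysis buffer recommended in your kit manual.

- Handling can shift phospho-ERK within minutes. Match confluence and lyse promptly on ice with fresh phosphatase inhibitors.

The quickest test is to blot your existing lysates for the target, phospho-ERK and total ERK. Agreement with the ELISA points to the cells or harvest, while disagreement suggests assay interference. On your next plate, include stimulated cells with and without a one-hour pretreatment with 10 µM U0126. If those do not separate clearly, send us the raw readings and kit lot number.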